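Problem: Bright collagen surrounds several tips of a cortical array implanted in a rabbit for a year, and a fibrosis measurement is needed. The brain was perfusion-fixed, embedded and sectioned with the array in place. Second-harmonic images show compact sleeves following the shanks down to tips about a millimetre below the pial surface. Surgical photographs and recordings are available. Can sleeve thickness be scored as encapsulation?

The array was sectioned in place, so the tissue around its tips has kept its anatomical position. Go ahead and score the sleeves as encapsulation.

Collagen on tips becomes ambiguous when an array is pulled out, because normal pia can come with it and settle over electrodes that had been in cortex. That situation calls for matching the attached vessels to a pre-insertion photograph and checking spikes for evidence of penetration. Here there was no withdrawal to move the pia, and the sections directly show the tips below it. A vessel overlay is unnecessary.

Keep imaging settings and thresholds consistent across sections. Measure sleeve thickness perpendicular to each shank at defined depths, including the tip, and use cortex away from the implant as a reference. Leave the normal surface membrane and ordinary vessel walls outside the measured regions, and flag oblique or damaged sections that would distort thickness. Report the values per electrode. They can then be compared with recordings from the final sessions.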